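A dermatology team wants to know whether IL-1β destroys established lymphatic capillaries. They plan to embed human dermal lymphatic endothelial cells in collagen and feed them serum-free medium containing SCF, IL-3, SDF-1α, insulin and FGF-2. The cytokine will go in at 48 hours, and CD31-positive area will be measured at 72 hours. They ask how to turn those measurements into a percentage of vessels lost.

Percentage loss is 100 × (1 − treated tube area / untreated tube area). This measures regression only if untreated gels contain tubes. Yet CD31 also stains solid cords, and these five factors give lymphatic cells mainly cords that apparently disintegrate unprovoked.

It follows that the team must first build tubes, by opposing regression from the start. Supplement the initial feed with forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). Branched, open networks should develop within 48–72 hours without VEGF-C or phorbol ester. Because support is mostly visual and from a single laboratory, verify lumens confocally against factors-only gels.

At 48 hours, replenish factors and drugs and add IL-1β. As a positive control, give other wells 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin. Measure predetermined fields 24 hours later.

Finally, drugs that preserve the denominator may also protect the numerator. Expect no IL-1β regression with them present, which cannot establish insensitivity. To investigate masking, withdraw the drugs from parallel gels at 48 hours and compare stimulated with unstimulated wells.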